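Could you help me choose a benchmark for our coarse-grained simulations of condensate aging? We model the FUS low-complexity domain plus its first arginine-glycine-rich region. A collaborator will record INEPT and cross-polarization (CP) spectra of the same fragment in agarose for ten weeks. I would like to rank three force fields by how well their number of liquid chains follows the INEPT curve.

Ten weeks is long enough for this fragment's INEPT signal to sharpen and exceed its fresh intensity despite accumulated solid. Your ranking could therefore penalize a force field for correctly losing liquid chains. Findings vary among labs, so have your collaborator compare referenced integrals from fresh, two-day and five-week spectra, keeping settings fixed and tracking rotor weight. Growth beyond session error calls for a final peptide-resolving gel of the rotor contents against frozen starting material, to look for degradation. Fit INEPT and CP separately, and drop the chain-count score in favor of qualitative comparisons with each trend.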